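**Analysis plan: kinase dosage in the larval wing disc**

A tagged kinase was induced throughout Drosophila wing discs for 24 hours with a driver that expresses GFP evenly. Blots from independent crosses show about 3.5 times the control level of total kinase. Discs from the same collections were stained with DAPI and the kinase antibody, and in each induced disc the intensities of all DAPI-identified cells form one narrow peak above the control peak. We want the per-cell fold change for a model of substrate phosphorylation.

We will use the bulk ratio as the per-cell estimate. Such a ratio misleads when the induced protein accumulates in only part of a tissue, which even GFP expression cannot exclude. Here the kinase itself was measured under the blot conditions, cells were identified independently of its signal, and the whole population moved together. No correction for a responding subset or further staining is needed.

1. We will quantify the kinase bands from exposures within the linear range, subtract local background, and normalize each lane to total protein. Native and tagged bands will be summed, because the model concerns total kinase.
2. Each induced sample will be divided by the uninduced sample from the same cross. Repeat lanes will be averaged first, so that the cross remains the unit of replication.
3. We will average the log ratios and transform back to obtain the fold change. Bootstrapping over crosses will provide a 95 percent interval, and the individual ratios will be plotted beside it.
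4. The model will contain one cell population. Its kinase level will be the baseline value multiplied by the estimated fold change, about 3.5, with all other parameters held at their control values.
5. We will run the model at baseline and at the induced level, and report the predicted change in substrate phosphorylation. Repeating this for each bootstrap estimate will carry the uncertainty of the blots through to the prediction.
6. The report will show the existing intensity histograms next to the blots, so that readers can see why a single value represents these cells.

The estimate will be stated for this construct, larval stage and 24-hour induction. Under those conditions, we will describe a typical disc cell as containing roughly three and a half times its normal amount of kinase.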